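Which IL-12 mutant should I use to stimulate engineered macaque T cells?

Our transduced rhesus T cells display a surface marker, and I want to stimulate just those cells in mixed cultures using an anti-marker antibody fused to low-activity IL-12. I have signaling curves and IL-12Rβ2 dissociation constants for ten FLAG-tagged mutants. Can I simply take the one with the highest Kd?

Best answer: That Kd can't tell you whether the mutant still sticks to cells through IL-12Rβ1. If it does, expect little boost, because attachment is what your antibody provides. Titrate the unfused mutants alongside wild type on activated rhesus T cells expressing both receptor subunits, read anti-FLAG staining by flow, and correct for background using receptor-negative cells. Choose one whose staining has mostly disappeared but which signals when you push the dose. This advice extrapolates from a few mouse and human designs, so compare your finished fusion with an irrelevant-antibody version on marker-positive cells.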